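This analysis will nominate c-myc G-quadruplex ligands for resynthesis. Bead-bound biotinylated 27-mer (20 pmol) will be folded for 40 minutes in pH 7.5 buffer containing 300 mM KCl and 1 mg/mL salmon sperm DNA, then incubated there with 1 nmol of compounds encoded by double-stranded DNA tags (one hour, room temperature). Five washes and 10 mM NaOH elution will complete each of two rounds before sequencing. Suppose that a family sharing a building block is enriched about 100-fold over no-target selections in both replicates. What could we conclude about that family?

With a DNA target, it is worth asking whether the tags could be doing the binding. Compounds sharing a building block also share its coding sequence, so a C-rich code that paired with the G-rich 27-mer could produce a reproducible family absent from no-target selections. For that to happen, though, both partners must be available for pairing. Your tags are already duplexes, and the c-myc quadruplex in 300 mM KCl is stable far above room temperature. Capture would require opening both structures, or invading the duplex with a short exposed stretch of target, and then surviving five washes in each round. That is unlikely to give 100-fold enrichment. NaOH elution does separate strands, but provided the second round uses neutralised, double-stranded material, the same protection applies.

The other possibility is that the family binds DNA generally, for example by intercalation. Here the salmon sperm DNA is a strong competitor. At 1 mg/mL it supplies about 1.5 mM base pairs, against roughly 0.2 µM target if your volume is around 100 µL. An indiscriminate binder would mostly stay with that several-thousand-fold excess and be washed away. Binding to the beads or streptavidin is already addressed by your no-target comparison.

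You could reasonably conclude that this family very probably binds the folded c-myc quadruplex in preference to ordinary duplex DNA, with the shared building block contributing to recognition. I would nominate several representatives for resynthesis without tags and measure their binding by SPR or a comparable method. The enrichment does not give you an affinity or show selectivity over other quadruplexes, so include a telomeric quadruplex and a duplex in that follow-up.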